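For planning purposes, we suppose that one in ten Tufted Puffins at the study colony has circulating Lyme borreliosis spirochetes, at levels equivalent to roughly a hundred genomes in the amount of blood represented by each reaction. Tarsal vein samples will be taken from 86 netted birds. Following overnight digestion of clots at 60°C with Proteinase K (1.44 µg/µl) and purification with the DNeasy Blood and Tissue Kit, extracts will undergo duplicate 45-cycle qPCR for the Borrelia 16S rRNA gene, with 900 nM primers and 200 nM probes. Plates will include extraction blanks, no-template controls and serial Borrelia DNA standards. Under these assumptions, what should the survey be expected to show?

Fluorescence in this assay requires amplification of a sequence that the probe recognises, so puffin DNA and unrelated bacteria should give no signal. A colony without Borrelia should yield flat traces, apart from an occasional late, unrepeated curve. Relapsing fever Borrelia could register with a genus-wide probe, but a Lyme-group probe or sequencing would distinguish them.

Masking is the more relevant concern. Avian red cells are nucleated, giving roughly several micrograms of host DNA per microlitre of blood, so a large clot can overload the column and carry over inhibitors. Clean standards would not reveal this. However, a hundred genomes leaves considerable margin: a tenfold loss still gives about ten copies, normally detectable in both wells within 45 cycles. Losses would have to approach a hundredfold before many infections were missed. That is unlikely with thorough digestion and input near the kit's 5 to 10 µl allowance for nucleated blood, and a spiked extract would check for inhibition.

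The survey should therefore find about nine positive birds among the 86, with roughly 4 to 14 expected from sampling variation. Positives should appear in both duplicates, at roughly cycles 31 to 36, with clean blanks. Finding none would have a probability of about one in ten thousand under these assumptions.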